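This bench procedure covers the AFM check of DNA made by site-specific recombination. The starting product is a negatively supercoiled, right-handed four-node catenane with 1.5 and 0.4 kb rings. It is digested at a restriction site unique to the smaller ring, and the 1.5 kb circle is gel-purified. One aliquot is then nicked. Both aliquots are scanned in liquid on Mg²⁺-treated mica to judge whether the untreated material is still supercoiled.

Use the ordinary reading, in which the nicked aliquot should look more open. Nicked molecules can be the more clustered ones when a small right-handed catenane lies on Mg²⁺ mica, because the link induces a positive loop that negative supercoiling resists. Here the digest has removed the partner ring, and the induced writhe has gone with it.

1. **Deposit both aliquots under identical conditions.** The cation affects how much writhe survives on the surface.

2. **Count self-crossings on each isolated circle, with the sample names hidden.** Record tangled molecules as a separate class so that compact forms are not lost.

3. **Compare the two distributions.** More crossings and fewer open circles in the untreated aliquot indicate that it retains supercoiling.

4. **Judge the population as a whole.** Mg²⁺ deposition removes most plectonemic crossings from small rings, so a single open circle does not prove a nick.

5. **Run a gel if the distributions are hard to distinguish.** Supercoiled circles migrate ahead of nicked ones, which gives an answer independent of the surface.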